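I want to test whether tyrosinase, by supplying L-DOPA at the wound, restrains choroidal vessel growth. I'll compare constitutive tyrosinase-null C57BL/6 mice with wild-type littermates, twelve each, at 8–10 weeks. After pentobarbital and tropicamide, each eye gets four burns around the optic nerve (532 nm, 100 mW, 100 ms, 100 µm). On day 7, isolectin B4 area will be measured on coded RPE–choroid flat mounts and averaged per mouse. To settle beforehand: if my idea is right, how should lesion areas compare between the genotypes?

Let's follow what each step does to these eyes. Both groups get the same anaesthetic, dilator and laser settings, but 532 nm light makes its burn mainly by heating melanin in the RPE and choroid. Our tyrosinase-null mice are albino. Haemoglobin still absorbs some light, but at 100 mW we should expect much less heating and far less reliable rupture of Bruch's membrane, which is what triggers vessel growth. Losing the main absorber is a large effect, easily enough to reverse the comparison.

We might also worry that lifelong tyrosinase loss alters eye development. It does affect the retina, which complicates attributing anything to wound L-DOPA, but this is probably secondary to unequal injury.

With equal wounds, your idea predicts larger lesions in the nulls. With this protocol, we should expect smaller or absent lesions in the nulls even if you are right. We could titrate power by genotype and confirm comparable ruptures by early OCT or histology, though the burns would still differ in character. A cleaner test is to laser pigmented mice, then inhibit tyrosinase locally, with and without L-DOPA replacement. Your idea then predicts larger lesions with inhibition, reversed by L-DOPA.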